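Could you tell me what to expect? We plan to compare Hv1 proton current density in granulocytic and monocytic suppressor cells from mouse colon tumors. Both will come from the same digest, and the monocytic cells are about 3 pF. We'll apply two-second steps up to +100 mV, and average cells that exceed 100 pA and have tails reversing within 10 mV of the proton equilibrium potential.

Unequal enzyme exposure is the usual worry, but your shared digest removes it. I'd look instead at the single entry requirement applied to two unlike populations. Such a bar cuts deepest into the weaker group, leaving survivors that misrepresent it. The pocket-finding program FTMap has this trouble: a score cutoff from soluble proteins rejects many real drug sites in membrane receptors, probably partly because competing sites lower their scores.

Your monocytic cells are those low scorers. They have about a third of the granulocytic current density and often fall short of 100 pA. Leak also biases their tiny tails toward reversing at zero, and even granulocytic cells can miss the prediction by 20 mV. Expect few monocytic survivors, probably unusually strong ones, and an understated difference between subsets.

Remove the amplitude and reversal requirements, and replace the long steps, which monocytic cells appear to withstand poorly. Give both subsets two-second ramps from −60 to +150 mV. Fit the leak between −60 and −30 mV in every sweep, subtract it throughout, and divide the current near +145 mV by capacitance. Include stable cells whose current clearly exceeds subtraction error and falls reversibly on acidifying the bath. Finish with 200 µM ClGBI, which should remove about three quarters.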